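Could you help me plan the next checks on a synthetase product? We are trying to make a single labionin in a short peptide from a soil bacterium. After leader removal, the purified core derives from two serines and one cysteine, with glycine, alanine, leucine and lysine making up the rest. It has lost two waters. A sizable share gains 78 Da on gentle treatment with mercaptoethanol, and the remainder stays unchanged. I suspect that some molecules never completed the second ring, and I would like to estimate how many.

Your interpretation is the right one to pursue. A finished labionin peptide can take up plenty of thiol when it has a dehydrobutyrine in the ring next to the central residue. Dehydrobutyrine comes from threonine, however, and your core contains none. Complete labionin formation consumes both of your dehydroalanines, so addition points to a dehydroalanine that remains.

First, confirm that the shift is +78.01 Da. A mixed disulfide between mercaptoethanol and free cysteine would add about 76.00 Da and should be counted separately.

Second, treat a fresh portion with iodoacetamide, using reduced, unmodified peptide as a positive control. A gain of 57.02 Da reveals free cysteine and therefore failure to close even the first ring. If there is no shift, the reactive material probably contains lanthionine plus dehydroalanine, which has the same mass as labionin.

Third, follow the labeling over time. Use roughly 10 µM core and 10 mM mercaptoethanol in 20 mM Tris at pH 8.0 and 37 °C. Take spectra after one and five hours, and continue if the labeled share is still rising. The lanthionine form can accept one thiol, while a fully open chain can accept two.

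Fourth, once labeling levels off, divide the summed adduct signals by the total of adduct and unchanged signals. This estimates the incompletely cyclized share, provided that the species ionize similarly. A value taken before the plateau will underestimate it.

Fifth, confirm the structures. Compare fragmentation of the labeled and unchanged material, looking for cleavage in the stretch that the second ring should enclose. Then hydrolyze and derivatize an untreated portion, and use LC-MS to identify lanthionine and labionin.

If these checks agree, report the preparation as a mixture of complete and incomplete products. You can then use the plateau value to judge whether more enzyme or a longer enzyme incubation improves closure.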